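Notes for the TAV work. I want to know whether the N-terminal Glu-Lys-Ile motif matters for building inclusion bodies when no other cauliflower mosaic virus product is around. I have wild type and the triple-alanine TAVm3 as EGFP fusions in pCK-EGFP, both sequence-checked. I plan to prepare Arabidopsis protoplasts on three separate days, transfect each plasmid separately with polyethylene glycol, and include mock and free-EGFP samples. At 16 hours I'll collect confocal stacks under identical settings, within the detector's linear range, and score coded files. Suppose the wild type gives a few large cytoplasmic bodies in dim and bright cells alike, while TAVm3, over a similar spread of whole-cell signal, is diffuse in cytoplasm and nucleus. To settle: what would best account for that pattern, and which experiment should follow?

Following the protein from plasmid to image, I first ask whether less mutant gets made, leaving it below an assembly threshold. The signal ranges overlap, though, and even dim wild-type cells form bodies while bright mutant cells do not, so concentration is a poor explanation.

Next, the fusion could be cleaved, releasing EGFP that would fill cytoplasm and nucleus. The intact protein, roughly 85–90 kDa, should enter nuclei poorly by diffusion. However, TAV is known to shuttle through the nucleus, so nuclear signal is reasonable once it is no longer held in bodies. Cleavage would have to be nearly complete and specific to the mutant to mimic this pattern, which seems less likely.

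My best explanation is that replacing Glu-Lys-Ile impairs assembly into large bodies independently of other viral products, leaving soluble TAV available for nuclear import. Altered export could contribute, but would not alone explain why the cytoplasmic pool stays diffuse. I would next run an anti-GFP immunoblot of total, soluble and pellet fractions, using denaturing extraction for the total and pellet so that wild-type bodies are not left behind. I expect full-length protein for both, with the mutant shifted into the soluble fraction. Co-immunoprecipitation could then distinguish lost self-binding from failure of higher-order assembly.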